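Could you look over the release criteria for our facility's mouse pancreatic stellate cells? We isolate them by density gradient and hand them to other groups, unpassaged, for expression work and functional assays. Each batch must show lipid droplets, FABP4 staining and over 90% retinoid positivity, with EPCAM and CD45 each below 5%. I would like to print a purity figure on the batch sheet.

Base that figure on a SCA1/GPM6A co-stain at handover, counting each as a share of nucleated cells. SCA1 identifies the fibroblasts you want. GPM6A identifies mesothelium, which co-purifies, expresses FABP4 and appears to pass retinoid gates, so a batch meeting your criteria could be roughly one-third mesothelial. That estimate is tentative, and your counts should replace it. Add qPCR for Msln and Upk1b (mesothelium) alongside Dpt (fibroblasts). For mixed batches, collect the SCA1-positive cells within a retinoid-positive, F4/80-negative gate, then repeat both assays before release.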